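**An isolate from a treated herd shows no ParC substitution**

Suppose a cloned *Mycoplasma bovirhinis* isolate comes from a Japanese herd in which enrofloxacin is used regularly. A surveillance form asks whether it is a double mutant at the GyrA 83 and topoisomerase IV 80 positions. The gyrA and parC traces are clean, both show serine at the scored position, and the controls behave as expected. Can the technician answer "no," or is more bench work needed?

The serine at GyrA position 83 settles this case. A double mutant must have a substitution there, and this isolate does not.

A wild-type parC result is misleading in a different circumstance, when a Japanese isolate already has a GyrA Ser83 change. Most Japanese field isolates carry a divergent homolog, parC′, and about half of the double mutants have their Ser80 change only in that copy. For an isolate with altered GyrA and wild-type ParC, the parC′ sequence decides between a single and a double mutant.

With GyrA Ser83 intact, that decision never arises. Whether parC′ is absent, unchanged or substituted, the isolate lacks one of the two required changes. The herd's treatment history does not affect this reasoning, because the form asks about the genotype of this particular clone.

Complete the record in the usual way:

1. Enter the GyrA result as wild type at Ser83. This is the *E. coli* position and corresponds to residue 141 in the *M. bovirhinis* type strain.
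2. Enter the ParC result as wild type at Ser80, which corresponds to residue 87 in the type strain.
3. List gyrA and parC as the genes sequenced, and file the traces and control results under the isolate number as you would for any run.
4. Accept the run as complete. Clean reads from a cloned culture with satisfactory controls need no repeat extraction, and no additional PCR could change the answer requested.
5. Answer "no" in the double-mutant field, give unchanged GyrA Ser83 as the basis, and submit the form.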